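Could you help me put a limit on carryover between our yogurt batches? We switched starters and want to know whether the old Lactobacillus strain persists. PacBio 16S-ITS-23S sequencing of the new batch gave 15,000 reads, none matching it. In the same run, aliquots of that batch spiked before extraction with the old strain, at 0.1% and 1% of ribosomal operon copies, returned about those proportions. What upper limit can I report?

Use the ordinary sampling bound. When a strain's recovery is unknown, these amplicons can miss even a genus at 10% or more, despite deep sequencing and positives elsewhere. Labs differ in whether they see this, so it needs checking locally, and your spiked aliquots did that. This very strain, in this yogurt, has a relative recovery near one.

Calculate 3/15,000 and report a 95% ceiling of about 0.02% of operon copies. State the spike recovery alongside it, limit the claim to that strain, and recheck if your workflow changes.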